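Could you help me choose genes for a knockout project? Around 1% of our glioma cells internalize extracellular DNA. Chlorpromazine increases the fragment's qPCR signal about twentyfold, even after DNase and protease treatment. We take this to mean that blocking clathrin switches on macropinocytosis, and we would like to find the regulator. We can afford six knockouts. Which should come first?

Hold the order until you have excluded leakage. Your increase probably reflects DNA entering damaged cells among the other 99%, and that signal can survive both enzymes. Clathrin remains untested, and compensation is unsupported.

The fold change is approximately r + kd/f, with r the surviving proportion of real uptake, f your 1%, d the fraction made leaky, and k their relative DNA load. A fifth of the culture leaking at equal load would explain your whole result.

Repeat the exposure with fluorescent DNA and a membrane-impermeant dye over a range of doses. Obtain d from the extra dye-positive cells and k from their probe brightness relative to competent cells. More DNA-positive cells, or fluorescence in unrelated channels, would point to injury. The formula is an untested approximation, so look at the cells yourself.

Titrate several drugs per pathway in these glioma cells, as tolerance varies by line. Rerun qPCR where kd/f is much smaller than the drop you seek. Spend your knockouts on a route that independent inhibitors consistently suppress.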